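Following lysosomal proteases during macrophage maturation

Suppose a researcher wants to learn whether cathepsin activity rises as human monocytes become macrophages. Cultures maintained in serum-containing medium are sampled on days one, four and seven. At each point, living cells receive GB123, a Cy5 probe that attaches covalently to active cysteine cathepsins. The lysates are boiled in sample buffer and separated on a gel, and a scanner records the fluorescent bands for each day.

The customary reasoning holds that anything still fluorescent after SDS-PAGE must have reacted with the probe's warhead. Serum albumin breaks this rule. Both GB123 and its nonreactive amide analog GB125 label it strongly, producing a band near 66 kDa. Why the association survives is not established. The quenched probe GB119 gives only a weak band, apparently because albumin does not release the quencher, although this probe may also miss cathepsin B.

Two controls are therefore needed at every time point. To test for protease dependence, pretreat cells for one hour with 50 µM JPM-OEt, alongside a 0.1% DMSO control, before four hours with 1 µM probe. To test for warhead dependence, substitute GB125. A cathepsin band, typically at 24–35 kDa, fades with inhibitor and is missing with GB125. Albumin remains in both controls. Quantify the qualifying bands one by one, since summing the lane adds albumin to the apparent activity.

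These expectations rest on qualitative evidence from one probe family. Establish the inactive control's pattern afresh for another cell type, dye or scaffold.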